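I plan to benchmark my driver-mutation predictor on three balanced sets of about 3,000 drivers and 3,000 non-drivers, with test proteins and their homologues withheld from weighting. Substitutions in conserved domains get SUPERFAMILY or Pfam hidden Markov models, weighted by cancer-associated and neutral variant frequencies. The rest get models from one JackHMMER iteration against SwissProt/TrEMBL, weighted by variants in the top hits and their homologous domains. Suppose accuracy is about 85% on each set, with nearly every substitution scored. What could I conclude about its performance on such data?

My first thought is that the automatically built models could be weaker than the curated domain models. One JackHMMER iteration gathers fewer distant relatives, regions outside domains often align poorly, and there may be few variants to set the weights. Extending coverage could therefore cost some accuracy.

How much could that matter? Each set gives about 5,100 correct calls out of 6,000, and since nearly everything is scored, any such cost is already included. Suppose, roughly, that a quarter of substitutions take the fallback route. If domain models achieve 88%, the fallback achieves 76%. For the fallback to be at chance, domain models would need about 97%, which seems implausibly high for withheld proteins with imperfect labels. So I could believe in a moderate gap, but it wouldn't undermine the overall figure. Splitting the results by route would matter if I wanted to make a claim about non-domain substitutions specifically.

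I also wonder whether the weights simply remember well-known cancer genes. That could be a large effect, but withholding test proteins and their homologues closes that route, for the fallback's top hits as well as for the domain models.

I would conclude that the complete predictor classifies about 85% of substitutions correctly on balanced data of this kind, against 50% by chance, with almost complete coverage and on proteins not used for weighting. Sampling uncertainty is roughly one percentage point per set, or somewhat more given clustering within proteins. The result stands without any discount for the extended coverage.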